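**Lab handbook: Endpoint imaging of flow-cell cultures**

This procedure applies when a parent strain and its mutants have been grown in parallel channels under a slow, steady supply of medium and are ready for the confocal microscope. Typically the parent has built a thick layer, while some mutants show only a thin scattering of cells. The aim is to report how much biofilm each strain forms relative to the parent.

Do not stain straight away. Growth flow can leave unattached cells in place, and counting them makes severe defects look mild.

1. **Calibrate a flush on spare parent channels.** Step up the flow until drifting stops and biomass plateaus with structures intact. This is necessary because no universal setting is known.
2. **Image marked fields by transmitted light or reporter.** Fragile biofilm may be lost next, so these images count as results when studying weak attachment.
3. **Flush all channels identically with complete medium at growth temperature.** Unequal treatment would create false strain differences. Log the time and ml/h, because pump speeds vary with tubing.
4. **Image those fields again.** Reporter biomass afterwards divided by biomass beforehand gives the fraction retained.
5. **Resume growth flow and add SYTO 9 with propidium iodide.** SYTO 9 alone also labels dead cells. Note any filaments, which suggest blocked division.
6. **Check parent integrity, mutant planktonic growth and complementation.** These guard against excessive flushing, general growth defects and unrelated mutations.

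Call residual clumps biofilm only if they stay attached and are viable.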